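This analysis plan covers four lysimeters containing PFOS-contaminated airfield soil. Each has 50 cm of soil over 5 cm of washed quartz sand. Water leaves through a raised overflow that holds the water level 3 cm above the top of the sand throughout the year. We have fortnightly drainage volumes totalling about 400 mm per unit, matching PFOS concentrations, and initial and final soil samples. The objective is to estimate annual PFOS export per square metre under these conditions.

Calculate export directly from the leachate, as the sum of concentration times volume for all collections, divided by lysimeter area.

That calculation understates release from soil when a sand bed drains. Air enters the pores, and the resulting air-water interfaces can delay PFOS by very roughly 65 mm of drainage per centimetre of sand. Here the overflow keeps the entire bed submerged, so those interfaces are essentially absent, and the quartz itself sorbs little. At a porosity near 0.4, the bed holds about 20 mm of water, which is only a twentieth of the year's drainage. No interfacial correction for the sand is needed.

The analysis will proceed as follows.

1. Check each analytical batch against its field blanks, laboratory blanks and labelled internal standard recoveries. Flag failed samples for reanalysis.
2. Pair each concentration in ng/L with its collection volume in litres. For results below the quantification limit, calculate totals using both zero and the limit.
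3. Sum the masses for each unit and divide by its surface area in square metres. Divide total mass by total volume to obtain the flow-weighted mean concentration.
4. Plot concentration and cumulative export against cumulative drainage, so that wet and dry periods can be compared.
5. Compare the initial soil inventory with the final inventory plus exported mass. Report closure alongside the uncertainty from soil sampling.
6. Report all four annual exports, their mean and a 95% confidence interval. The lysimeter is the replicate, because successive bottles from one unit are not independent.

Low concentrations will be read as low release from the soil. Any retention in the unsaturated soil above the water level is part of the behaviour being measured. The conclusions will apply to this soil depth, water level and year of weather.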